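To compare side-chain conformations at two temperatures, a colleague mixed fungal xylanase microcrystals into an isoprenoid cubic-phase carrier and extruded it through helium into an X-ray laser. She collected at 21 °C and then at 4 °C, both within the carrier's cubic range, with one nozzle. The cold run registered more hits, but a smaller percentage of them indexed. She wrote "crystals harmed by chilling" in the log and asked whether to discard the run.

Keep the run for now, because healthy crystals can produce exactly this pattern. A warm carrier snaps off regularly as pulses strike it. Once cooled, it may be stiff enough to extrude thicker and pile up, lengthening the beam path. Hits can rise about twofold, and more of them contain several crystals, which ordinary indexing handles poorly.

First, recount both runs as indexed frames divided by all collected frames. The cold run may well be the more productive one.

Next, put each hit fraction H into −(1 − H)ln(1 − H)/H, the expected share of hits with just one crystal. At H = 0.5, for example, only about 70% are single. Indexing near the calculated share is consistent with overlap, whereas indexing far below it warrants a search for damage or false hits.

This explanation has had little direct testing, so verify it. Average dozens of stream widths from beam-on video at each temperature, and run multi-lattice indexing on the rejected hits. Finally, merge equal numbers of warm and cold patterns and compare resolution and signal-to-noise before blaming the crystals.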